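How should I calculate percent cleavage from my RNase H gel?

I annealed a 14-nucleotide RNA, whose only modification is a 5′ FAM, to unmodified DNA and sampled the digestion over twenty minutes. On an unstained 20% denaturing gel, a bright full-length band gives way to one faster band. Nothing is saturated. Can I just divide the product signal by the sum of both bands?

Yes, subtract local background and calculate P/(P + S), where P is product intensity and S is full-length intensity, then multiply by 100.

Weighting becomes an issue with FAM–BHQ1 substrates. BHQ1 can lose most of its quenching during denaturing PAGE, probably through chemical modification, so a correction taken from solution or FRET distances can greatly underestimate cleavage.

Your RNA carries only FAM, so there is no quencher to lose. Each visible molecule has one fluorophore, and both bands should be about equally bright per mole. Your ordinary band ratio is appropriate.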